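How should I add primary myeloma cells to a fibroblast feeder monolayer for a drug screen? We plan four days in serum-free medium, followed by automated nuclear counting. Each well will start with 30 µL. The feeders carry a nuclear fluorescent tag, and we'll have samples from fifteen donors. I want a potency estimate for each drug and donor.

Best answer: Most people would worry about confusing the two cell types, but your tag takes care of that. The less obvious dependence is on a carpet of cells staying put once others are placed on it. A carpet that retracts piles nuclei together, and even well-labelled nuclei then become hard to count.

Marrow stromal layers can do this when primary leukemia cells are added in fresh medium. With no known mechanism, I can only suspect it for myeloma on fibroblasts. It would give you scattered replicates and untrustworthy potencies.

For leukemia, suspending the cells in feeder-conditioned medium reduces detachment, so test that here. Give separate feeder dishes screening medium for three days, centrifuge it, and use it straight away, undiluted. Add 15 µL of suspension to your existing 30 µL. Compare with fresh medium across several donors, inspecting before dosing and at readout. If it helps, there should be fewer holes, and potencies should agree wherever both layers hold.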